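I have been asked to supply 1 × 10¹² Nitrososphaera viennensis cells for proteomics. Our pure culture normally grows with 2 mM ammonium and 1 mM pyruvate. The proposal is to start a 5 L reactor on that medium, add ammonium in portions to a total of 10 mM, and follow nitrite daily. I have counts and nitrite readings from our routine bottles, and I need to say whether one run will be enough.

At about 3 × 10⁷ cells/mL per mM nitrite, I would get 1.5 × 10¹² cells. But that assumes they keep dividing, and we are adding five times the ammonium with no extra pyruvate. Although they fix CO2, they need pyruvate to scavenge their peroxide, which consumes it. Once it runs short, growth can stop while nitrite keeps climbing, so my daily assay would look fine.

I will therefore supply at least half the cumulative molar ammonium as pyruvate, which means 5 mM. That is a working recipe with no established minimum, so I need to verify it by measuring cells. I will also check for bacteria, which extra pyruvate encourages.

Early on, I will divide the increase in cells by the increase in nitrite, then see whether late counts follow that slope. If they flatten, I will check the additions, restore the ratio and recount.

The harvest volume will be cells needed ÷ (measured density × recovery fraction). If I count 3 × 10⁸ per mL and recover 80%, I need about 4.2 L, so one run would do.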